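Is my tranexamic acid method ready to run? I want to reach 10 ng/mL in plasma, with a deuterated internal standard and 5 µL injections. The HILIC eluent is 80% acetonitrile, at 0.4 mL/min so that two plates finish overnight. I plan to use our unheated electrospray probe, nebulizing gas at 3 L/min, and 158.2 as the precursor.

Best answer: You are driving a conversion hard while assuming you know what comes out. When molecules have another reaction available, pushing harder may feed that one and starve the product you monitor. Enzymologists encounter this when iron added to help an oxygenase replaces its peroxide product with an isomer, probably by attacking the peroxide.

Your conversion happens in the source, where the competing product is [M+ACN+H]⁺. At your flows it can take almost the entire signal, so low samples would read as undetectable amid plenty of drug-derived ions. More nebulizing gas makes this worse, and maximum drying may not rescue 158.2.

Before committing the plates, compare both ions in full scans through the column, since sources differ. Try 75% acetonitrile with 10 mM ammonium bicarbonate at 0.1 mL/min, nebulizing gas at 1.5 L/min, drying gas at 18 L/min and the desolvation line at 280 °C. If the adduct still wins, quantify on 199.3 → 95.1 and follow the deuterated standard's adduct too. The limit may be roughly sixfold lower, but that is a signal-to-noise estimate, so require accuracy within ±20% and a CV of at most 20% at 10 ng/mL.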